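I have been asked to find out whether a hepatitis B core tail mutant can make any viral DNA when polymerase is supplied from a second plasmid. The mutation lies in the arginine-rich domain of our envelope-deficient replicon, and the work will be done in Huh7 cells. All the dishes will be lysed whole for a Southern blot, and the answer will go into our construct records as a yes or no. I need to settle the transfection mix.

This pairing of plasmids makes me think about dose. In Huh7 cells, a lot of polymerase plasmid is said to weaken the nuclear accumulation of such core mutants. If I were asking where core sits, I would start under one-fifth of the mutant plasmid's mass and compare staining with no polymerase added. I would also need comparable expression and a wild-type baseline at the same dose and time with the same antibody, because wild-type core can be nuclear too.

But these cells are being lysed whole, and the only question is whether DNA gets made. Nobody will infer anything about location. Holding back polymerase would protect no conclusion, and it might leave a real signal too faint to see. The ordinary complementation assay is right.

1. I will seed equal numbers of cells and use one fixed amount of replicon throughout.
2. I will transfect the mutant with our usual polymerase dose, chosen for a clear signal.
3. I will include the mutant with empty vector, to see whether it makes DNA unaided, and the parental replicon as a positive control. Total DNA will be equal across dishes.
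4. I will harvest everything together and save some lysate for a core Western blot, so that failed expression cannot pass for failed synthesis.
5. I will digest leftover plasmid with nuclease, extract the capsid-protected DNA, and run, transfer and probe it as usual.
6. I will look for replication intermediates above the level in the mutant-only lane, then repeat with an independent transfection.

A weak signal will still count, since the core mutation itself may limit synthesis however much polymerase is present. I am going ahead with the usual dose, and I will enter a yes if the added signal appears in both transfections.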